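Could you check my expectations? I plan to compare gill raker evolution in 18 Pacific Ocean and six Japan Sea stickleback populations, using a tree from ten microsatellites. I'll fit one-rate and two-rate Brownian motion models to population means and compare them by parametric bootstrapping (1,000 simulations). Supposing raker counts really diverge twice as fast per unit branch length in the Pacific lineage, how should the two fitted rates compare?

A fitted Brownian rate responds to squared differences between related populations, divided by the branch length separating them. One concern is that 18 Pacific populations will capture more variation than six Japan Sea populations. They should span a wider range, but they also add branch length, which the model accounts for. If the true rates were equal, the estimates would scatter around rough equality. Maximum likelihood underestimates the smaller group's rate slightly more, by roughly a sixth against an eighteenth, but this cannot mimic a doubling on average, and the bootstrap reproduces it.

Error in population means also registers as divergence, especially across very short branches. It could blur or exaggerate the difference, but nothing described suggests that it favours either lineage, and it should be modest where populations differ by well over their standard errors.

The fitted Pacific rate should therefore be about twice the Japan Sea rate, taking rate to mean variance accumulated per unit branch length. With only about five independent contrasts for the Japan Sea, the observed ratio could easily fall anywhere from roughly one to five, so the bootstrap will probably miss significance even though the difference is real.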